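A measurement that responds to a side property will flatter whichever samples have more of it. Ask whether an enzyme prefers methylated pectin, and you'll find that commercial pectins also differ in chain length. Shorter ones are often cut faster, though that's only a correlation, so a fragmented, heavily methylated product can invent a preference. You need to compare like with like.

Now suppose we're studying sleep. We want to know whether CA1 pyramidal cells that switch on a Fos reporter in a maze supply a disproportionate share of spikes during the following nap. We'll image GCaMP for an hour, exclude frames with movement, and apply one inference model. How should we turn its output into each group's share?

Our chain length is the light a cell gives per spike. It happens that, in slices, induced cells give less, for unknown reasons, even though their kinetics and intrinsic electrophysiology look ordinary. Simply add up inferred spikes, and you'll probably shortchange the very cells you're asking about. Equal rates would hint at more firing in them, or a different pattern.

So patch and image both kinds in slices, trigger known spikes and bursts, and find the induced-to-non-induced ratio of integrated signal per spike. If responses are roughly linear, divide the induced cells' integrated nap signal by that ratio before calculating shares. If the ratio shifts with spike count, report a range.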